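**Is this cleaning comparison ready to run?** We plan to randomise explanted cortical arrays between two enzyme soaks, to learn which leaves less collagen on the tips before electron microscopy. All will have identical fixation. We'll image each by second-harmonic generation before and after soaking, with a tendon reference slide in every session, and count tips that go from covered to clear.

**Best answer.** People will ask whether laser drift could mimic cleaning, but your reference slide will reveal that.

What caught my eye was that everything giving a collagen signal goes into one category. That causes trouble when the category is then named after just one of its possible members. On explants, normal pia can come out with the device and cover the tips, so calling all collagen scar exaggerates fibrosis. Anyone making that claim needs to match vessels to a pre-implant photograph, then consult the recordings about penetration.

You may well have pia on your arrays too. However, you're asking whether collagen comes off, and it obstructs electron microscopy wherever it originated and whenever it arrived. Relabelling a patch would change none of your counts.

Go ahead as planned. Keep one threshold, treat each array as a replicate, and report the fraction of covered tips that each soak clears.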